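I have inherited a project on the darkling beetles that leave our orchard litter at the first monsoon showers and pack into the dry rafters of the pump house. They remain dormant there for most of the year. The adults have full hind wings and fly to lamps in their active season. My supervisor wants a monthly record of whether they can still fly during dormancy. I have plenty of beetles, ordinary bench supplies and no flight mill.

Most people would begin by throwing a few into the air and counting those that fly. But a dormant beetle with working flight muscles may simply drop. I could collect zeros all season and wrongly report a complete loss of flight. A lamp or food would be a poor fix, since dormant beetles can ignore those too.

What I need most is a reason for them to leave. They seem to be in the rafters to keep dry, so I will put them somewhere wet and make flying the way out.

I will set an earthen tile in a plastic tray and add water until the tile is half covered. Its exposed surface must be wet, surrounded by water and clear of the walls, or they will just walk off.

First comes a pilot on dormant beetles, with one group tossed and a separate group placed on the tile. Flight in either shows ability. There is no established observation time, so I will time the takeoffs and choose a cutoff comfortably beyond the slowest. That cutoff, the water level and the time of day then stay fixed.

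Each month until after arousal, I will place about 20 randomly collected adults on the tile and leave them alone. Those that fly off are able to fly, those that stay are scored as "no flight", and those that enter the water get their own column. I will report the number flying out of the number tested. Neighbours may set each other off, so I will run them singly if I need independent observations.

If none fly, I will check the setup with active beetles when I can get them and try another escape stimulus. Any claim of wasted muscles would need dissection.

Support for this method is qualitative and comes from one tropical species, which makes my pilot important. It shows takeoff rather than endurance, and I will not know how many capable fliers stayed put.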